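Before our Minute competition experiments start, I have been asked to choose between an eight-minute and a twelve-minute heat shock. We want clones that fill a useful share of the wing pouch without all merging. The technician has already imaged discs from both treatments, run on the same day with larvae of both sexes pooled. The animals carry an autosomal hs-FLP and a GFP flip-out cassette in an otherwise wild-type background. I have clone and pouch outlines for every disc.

These data arise when a heat pulse switches on FLP, which removes a stop cassette in some cells and leaves their descendants permanently green. Coverage then reflects how many cells were labelled and how well they grew relative to their neighbours.

Does pooling the larvae matter here? It would if the labelled cells were Minute, because those losers hold much less of the pouch in males than in females, and an uneven sex ratio would shift the mean. But these cells differ from their neighbours only by expressing GFP. They are neutral clones, for which no sex difference in coverage has been detected. Dividing by pouch area already allows for the larger female disc.

So I'll use the pooled images as they are. I'll calculate GFP area over pouch area for each disc, compare the median and spread between the two durations, and look at how often clones merge. Then I'll recommend the pulse that gives enough labelled tissue while leaving clones distinct. This calibration needs no new dissections.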